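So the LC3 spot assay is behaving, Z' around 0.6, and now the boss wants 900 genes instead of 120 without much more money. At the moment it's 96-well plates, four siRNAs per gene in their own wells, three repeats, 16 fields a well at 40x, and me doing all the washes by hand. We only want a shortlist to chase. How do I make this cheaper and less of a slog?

I'd pool the four siRNAs, move to 384-well plates and screen in duplicate. That takes you from 10,800 sample wells to 1,800, or six to eight plates with controls. A pool can rank genes as reproducibly as the average of its four singles, probably because it dilutes each sequence's off-target effects. A third repeat can't remove those effects, so spend spare wells on new sequences.

1. Order pools at the smallest library scale. The siRNA will probably be your biggest cost, so ask a screening facility about aliquots first. Pools don't match singles in every assay, so before ordering, run a few dozen of your current genes both ways in duplicate. Keep pools unless the singles agree clearly better with another vendor's siRNAs.
2. Pilot one plate of controls. Start with reverse transfection at 10 to 20 nM total siRNA, 0.05 to 0.1 µl RNAiMAX and 750 to 1,500 cells in 50 µl. A Z' of 0.4 or better is fine for a shortlist.
3. Image about four fields at 20x, which covers the same area as your 16 at 40x. Check that the spots still resolve. If they don't, stay at 40x and subsample your existing images to see how few fields you need.
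4. Borrow a dispenser and plate washer, or use a 16-channel pipette and aspiration manifold, leaving about 10 µl behind to protect the cells. With GFP-LC3, add Hoechst with the fixative and wash once or twice. For antibody staining, try a conjugated primary.
5. Spread about 16 non-targeting and eight positive controls across each plate, fill the outer wells with medium, and run the duplicates on different days.
6. Rank by robust z score, calculated within each plate and averaged across duplicates, flag heavy cell loss, and retest the top 40 or so with new individual siRNAs, requiring at least two to agree. Do this with and without bafilomycin A1 (100 nM for two to four hours), since extra spots can mean either induction or blocked clearance.

If 384-well handling proves awkward, duplicate pools in your current format come to about 24 plates, compared with roughly 18 for the original 120 genes.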